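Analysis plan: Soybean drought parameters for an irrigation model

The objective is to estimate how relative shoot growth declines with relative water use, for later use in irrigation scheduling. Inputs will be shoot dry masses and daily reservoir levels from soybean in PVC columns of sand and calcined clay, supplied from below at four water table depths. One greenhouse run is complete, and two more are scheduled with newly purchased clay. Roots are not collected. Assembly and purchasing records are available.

Before fitting, we will establish from the records whether the completed run had polyethylene liners. Shoot-only work invites their omission, but soybean can be stunted and shallow-rooted without them. Dividing by control means would then carry a faulty baseline into every parameter.

Unlined runs will be reported separately and withheld from calibration. No numerical adjustment is justified, because the effect is known from a single system and its size and cause are uncertain. Such runs will be admitted only if replicated lined and unlined columns agree closely in shoot mass and rooting depth. All future columns, including borders, will have liners open at the base.

Each clay product must also support healthy plants to maturity before its runs qualify. Moisture data will not suffice, as necrosis and early death can occur despite good capillary supply.

For eligible runs, water use will be calculated as reservoir drawdown times reservoir cross-sectional area, omitting four days after each water table change. Mass and water use will be divided by their respective control means within each run, using matching dates, and relative mass regressed on relative water use. A few controls will be opened to check rooting depth.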